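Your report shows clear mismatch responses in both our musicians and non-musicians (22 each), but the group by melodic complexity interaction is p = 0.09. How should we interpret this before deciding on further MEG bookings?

Treat it as inconclusive. Both groups show mismatch responses, but the data don't establish whether complexity affects them differently. With 22 per group, you have 80% power only for a large group difference in the complexity effect, around d = 0.86, so a moderate one could easily be missed.

Before booking, I'd take three steps:

1. Calculate each person's complexity effect, as a difference or slope, and estimate the group difference with its 95% confidence interval. Plot the individuals to see whether one or two drive it.

2. Check that score's split-half reliability. If measurement noise dominates, longer recordings or a stronger complexity contrast may be better value than more participants.

3. Power for the smallest difference you'd care about, since the observed one is imprecise. For 80% power, you need about 45 per group at d = 0.6, or 64 at d = 0.5.

If the interaction is your central question and those numbers are affordable, book a preregistered follow-up using the two extreme complexity levels. Simply topping up after seeing p = 0.09 inflates false positives, so any extension needs a fixed final sample, an adjusted test and disclosure. Otherwise, write up the clear responses now and report the interaction as unresolved, with its interval.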